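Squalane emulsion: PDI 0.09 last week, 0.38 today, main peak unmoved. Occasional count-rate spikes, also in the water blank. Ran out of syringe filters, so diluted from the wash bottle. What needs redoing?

Only today's dilutions and DLS measurements need redoing, including the blank. Spikes in the blank point to dust or microbial debris from the wash bottle, which can inflate the PDI without moving the main peak. The emulsion is probably fine, provided none of that water went into the stock.

Borrow a 0.2 µm filter for the water and discard the first millilitre, or draw fresh ultrapure water straight into a clean tube. Sealed water for injection also works. Rinse a new cuvette three times with it, then run the blank, looking for a low, steady count rate. If it still spikes, try another water source and fresh tips before suspecting the instrument.

Once the blank is quiet, gently invert the stock and make two fresh dilutions at last week's concentration. Equilibrate for two minutes and take three readings of each with the same settings. Don't filter the diluted emulsion, as that could remove real large droplets.

A PDI back near 0.1 settles it, and you can mark today's results as invalid because of the contaminated blank. If it stays high with a clean blank, check the cuvette for bubbles, then examine the top of the stock under a microscope for large droplets or clusters.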